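Organisms bring their recent past to an experiment. The respiratory inhibitor azide slows particles inside yeast far less if the cells first get a sugar-free wash, even though the dose and the final glucose medium are the same. Why washing protects them is unknown.

Protein-producing yeast offers another unexplained case. Cultures held longer in slow growth can need more sugar just to stay alive once they are shifted to near-zero growth, although all had reached a nominal steady state. In both cases, matching the final conditions leaves an earlier difference intact.

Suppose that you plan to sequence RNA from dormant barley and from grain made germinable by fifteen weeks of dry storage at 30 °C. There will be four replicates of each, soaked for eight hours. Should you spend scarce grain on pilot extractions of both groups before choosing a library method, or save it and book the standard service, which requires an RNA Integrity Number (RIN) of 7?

The soak corresponds to the shared final conditions, and storage to the wash or the wait. If storage leaves its mark on RNA, one quality threshold could remove half of your comparison.

Yeast cannot tell us which way the scores will move, but red rice offers an estimate. Sixteen warm, dry weeks lower its RIN from 8–9 to 6–7, probably partly through RNA damage. The seeds germinate fully, yet early soaking does not close the gap.

For barley this is only a suspicion, so run the pilot, extracting both groups side by side. If the stored grain scores consistently lower, arrange acceptance of those values, choose one tolerant library method for everything, and report the gap as a treatment effect confounded with dormancy.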